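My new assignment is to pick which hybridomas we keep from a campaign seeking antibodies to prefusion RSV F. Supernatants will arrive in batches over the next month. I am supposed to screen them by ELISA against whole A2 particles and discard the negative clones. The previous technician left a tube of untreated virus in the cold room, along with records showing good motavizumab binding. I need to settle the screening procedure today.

Discarding a clone is final, so I need to know that its target was on the plate. Motavizumab cannot tell me, because it also binds postfusion F. After a few cold days, that tube probably has hardly any prefusion F left, and I would throw away precisely the clones we want. Fixing it now would not reverse the change.

I will request unsonicated virus, scraped and clarified cold, initially at about 60 hours after infection. To judge harvests, I will run a sandwich ELISA with noncompeting capture, convert AM22 and motavizumab signals to concentrations against stabilized prefusion protein, and divide the first by the second.

A month of screening calls for fixation on harvest day. I will bracket 0.05% formaldehyde, include an untreated control, and allow 12–24 hours at room temperature. Too little lets F decay, while too much ruins both signals. The limits are not well established, so I will choose the center of my own window. After high-salt dialysis and a separate inactivation check, aliquots will stay at −80 °C. No clone gets discarded unless AM22 binds that day's antigen well.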